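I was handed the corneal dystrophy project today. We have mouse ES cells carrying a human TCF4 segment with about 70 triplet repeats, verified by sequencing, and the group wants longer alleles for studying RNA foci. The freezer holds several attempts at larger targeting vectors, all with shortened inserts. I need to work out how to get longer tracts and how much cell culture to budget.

I can avoid cloning by provoking expansion in the cells. My instinct is to use a nickase to protect the flanks, but that precedent comes from the C9orf72 hexanucleotide. At the TCF4 and FXN triplets, nicks may give nothing, whereas an adjacent double-strand break expands a few percent of clones. Wild-type Cas9 is therefore my starting point, and that choice matters most.

First, I will choose a guide cutting unique sequence about 15 bp from the tract. If both sides offer one, I will try them separately.

Second, I will precomplex 120 pmol of Cas9 protein with 230 pmol of guide RNA and electroporate two million cells. I need no donor or drug selection. I will also subclone untreated cells to see spontaneous changes.

Third, the cells go onto feeders, then onto gelatin two days later. I will pick colonies ten days after electroporation.

Fourth, I will budget for 200–300 colonies. At expansion frequency p, a 95% chance of at least one hit takes ln(0.05)/ln(1−p) colonies, which is about 100 at 3% or 300 at 1%. My first plate will update p.

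Fifth, I will run PCR across the repeat beside parental DNA and look for larger products. An empty lane could mean a deleted primer site, so it does not count.

Sixth, candidates need long-read sequencing for length, purity and mosaicism. I should not assume that my short tract will gain as much as a long FXN tract does.

Finally, I will sequence both flanks, expecting small indels, and freeze cut but unexpanded siblings as controls. Before any second round, I must check that the guide site survives.

The evidence is limited, other labs' results are mixed, and a nick at another position or on the other strand might work. I will compare nuclease and nickase in a pilot before scaling up.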